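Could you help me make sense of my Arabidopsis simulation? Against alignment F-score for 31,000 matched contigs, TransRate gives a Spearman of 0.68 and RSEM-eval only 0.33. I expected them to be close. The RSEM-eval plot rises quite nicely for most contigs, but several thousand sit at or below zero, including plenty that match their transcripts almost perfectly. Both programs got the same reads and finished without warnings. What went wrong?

Probably nothing went wrong. RSEM-eval's contig impact score measures whether a contig explains enough reads to justify including it, so accurate but redundant contigs can score below zero when a better contig takes their reads. F-score ignores redundancy, so this could explain your whole gap.

1. Check whether the accurate, negative contigs have almost no assigned reads and lie within longer contigs. To confirm, collapse a copy with cd-hit-est at 99% identity and rescore.

2. Colour your plot by simulated coverage, since low coverage also gives negative scores.

3. If neither fits, check RSEM-eval's fragment length and strandedness settings.

Report both overall correlations, then repeat without contigs at TransRate's minimum or with impact scores at or below zero, and within coverage bins. Use the same subsets for both tools, giving contig counts and paired bootstrap intervals for the difference. If the gap closes or reverses, say that the ranking depends on bottom-scored contigs. Don't report the filtered result alone, since it selects on the scores being tested and can discard correct transcripts.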